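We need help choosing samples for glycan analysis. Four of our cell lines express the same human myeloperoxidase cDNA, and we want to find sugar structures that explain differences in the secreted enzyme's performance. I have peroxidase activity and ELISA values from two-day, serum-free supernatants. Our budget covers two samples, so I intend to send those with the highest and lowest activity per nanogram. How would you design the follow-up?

Repeat the ranking before paying for glycans. Each culture exposes its myeloperoxidase to a different amount of hydrogen peroxide, leaving irreversibly inactive protein that the ELISA still detects. Your apparent worst producer could be making excellent enzyme.

1. Recondition all four lines away from light in complete medium plus catalase, exchanged every 24 hours. This matters most, because treating existing supernatants is too late.
2. Test doses around 0.5 µM and adopt one at which all four specific activities have stopped rising. Run unsupplemented cultures and catalase-treated untransfected cells alongside.
3. Collect into 50 nM catalase and 1 mM PMSF, clarify, and hold at −80°C.
4. Bind the enzyme to antibody-coated wells and rinse away serum and catalase, which would disrupt the peroxide-dependent readout. Develop with TMB for 30–45 minutes.
5. Quantify antigen in parallel wells against the same purified standard, and express active enzyme as a percentage of total.

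Send a pair for analysis only if they still differ under full protection. If all four approach the standard, peroxide exposure explains the spread, and there is no activity difference left for glycans to explain.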